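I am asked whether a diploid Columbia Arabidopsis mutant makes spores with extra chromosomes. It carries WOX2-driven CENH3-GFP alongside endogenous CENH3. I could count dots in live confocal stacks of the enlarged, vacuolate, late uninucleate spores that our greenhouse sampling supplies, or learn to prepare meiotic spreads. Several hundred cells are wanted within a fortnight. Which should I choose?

People will ask whether the fusion can support a centromere, but the native protein is still there to do that.

Extra dots would be my evidence, and a cell's own fluorescence can supply false objects if it is present in the same channel when the image is taken. Arabidopsis meiocytes, tetrads and young microspores can have just such a green dot. Laboratories disagree about it, so anyone using those stages should check nontransgenic buds. But it disappears at the mid-uninucleate stage, and my spores are past that. They also have WOX2 signal and a single decondensed nucleus.

I'll count live, with three replicates of at least 100 spores and the usual diploid reporter comparison. Errors at this stage run downward, so I can read six or more dots as good evidence of gain.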